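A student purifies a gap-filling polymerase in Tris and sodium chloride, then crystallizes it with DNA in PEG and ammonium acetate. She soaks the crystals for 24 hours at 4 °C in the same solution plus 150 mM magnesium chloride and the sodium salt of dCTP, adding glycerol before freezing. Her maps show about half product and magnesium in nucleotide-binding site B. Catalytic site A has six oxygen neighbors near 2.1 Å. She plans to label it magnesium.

Question 1. When would a day's soak leave that label doubtful?

Answer. Crystals grown in concentrated calcium can keep mostly calcium at site A, even after site B exchanges and product forms. They call for testing a calcium/magnesium mixture first.

Question 2. Does her crystal need that test?

Answer. It does not, because none of her solutions contained calcium.

Question 3. How should she finish?

Answer. She should refine magnesium normally, confirming a reasonable B-factor and a flat difference map. Her distances favor magnesium over sodium, which gives about 2.3-2.5 Å.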